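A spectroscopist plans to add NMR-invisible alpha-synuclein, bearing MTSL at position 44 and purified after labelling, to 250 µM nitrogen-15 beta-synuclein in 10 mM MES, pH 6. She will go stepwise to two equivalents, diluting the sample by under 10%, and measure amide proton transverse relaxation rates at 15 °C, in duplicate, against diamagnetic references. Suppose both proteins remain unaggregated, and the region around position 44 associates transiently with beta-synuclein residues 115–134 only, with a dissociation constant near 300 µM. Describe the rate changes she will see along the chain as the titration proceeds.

The straightforward expectation is a growing relaxation enhancement at beta-synuclein residues 115–134, tapering over the neighbouring residues, with little change elsewhere. For a weak, rapidly exchanging complex, the enhancement at each residue is proportional to the fraction of beta-synuclein bound.

Assuming one-to-one binding with a dissociation constant of 300 µM, and allowing for depletion of free partner, that fraction is about 20% at half an equivalent, 35% at one equivalent and 55% at two. The rates will therefore rise along a gently bending curve, reaching only a little over half their limiting enhancement. Dilution by under 10% changes these figures slightly. The absolute rates depend on distances and motion within the complex, so they cannot be predicted from the affinity alone.

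One thing that could confuse this picture is that each addition also raises the concentration of nitroxide available for random collisions. This produces a background that grows linearly along the whole chain and is not removed by the diamagnetic reference. To matter, it would have to approach the size of the contact signal. However, the label reaches only about 0.5 mM. As a rough estimate, nitroxide at that concentration adds around 1 s⁻¹ or less to exposed amide protons, whereas close contact in a substantially populated complex can add tens per second or more. Purification after labelling has removed free MTSL, and random collisions would not single out one twenty-residue segment.

The expected pattern therefore holds. She will see a localised C-terminal enhancement that increases at every step and begins to level off without saturating, while the N-terminal and central regions stay close to their reference rates.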